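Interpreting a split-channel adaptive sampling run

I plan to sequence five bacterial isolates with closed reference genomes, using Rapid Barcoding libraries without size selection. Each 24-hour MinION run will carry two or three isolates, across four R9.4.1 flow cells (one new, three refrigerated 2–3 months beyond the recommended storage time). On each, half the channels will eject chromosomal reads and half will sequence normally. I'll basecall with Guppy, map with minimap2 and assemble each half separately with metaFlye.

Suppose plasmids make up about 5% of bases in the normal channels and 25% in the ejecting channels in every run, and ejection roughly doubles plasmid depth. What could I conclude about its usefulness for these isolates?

You could conclude that adaptive sampling is useful for these isolates, giving about twice the plasmid data from the same number of channels in the same time.

Depth is the figure to quote. The plasmid share rises fivefold, but a fivefold share with twofold depth means that the ejecting channels produced only about 40% as many bases overall. Some loss is expected, since those pores spend more time between molecules and may block more often.

The older flow cells may have fewer active pores, but each comparison is between two halves of one cell, sharing its age, library and run time. Seeing the same gain on the new cell and all three older ones makes storage an implausible explanation.

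The extra depth should help most where a plasmid would otherwise be too thinly covered to assemble well. Comparing each half's assemblies with your closed references will show whether it did. If normal sequencing already gives complete plasmids, the benefit is shorter runs or roughly twice as many isolates per cell, at the cost of chromosomal coverage.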